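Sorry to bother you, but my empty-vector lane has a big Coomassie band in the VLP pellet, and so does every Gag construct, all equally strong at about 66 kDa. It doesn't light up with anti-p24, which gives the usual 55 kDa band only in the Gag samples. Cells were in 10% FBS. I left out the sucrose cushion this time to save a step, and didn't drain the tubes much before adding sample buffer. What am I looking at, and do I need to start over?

That is almost certainly bovine serum albumin from the FBS, carried over in leftover medium. You don't need to start over. The 55 kDa band shows that Gag is in your pellets, and the western is usable, though albumin can distort nearby bands. Just don't estimate yield from this Coomassie or a total protein assay.

- If you have unboiled material and need it cleaner, dilute it in PBS and pellet through 20% sucrose at 100,000 g for two hours.
- Next time, restore the cushion, aspirate from the top, invert the tubes for five minutes and wipe the walls.
- For the cleanest gels, rinse the cells and switch to serum-free medium the morning after transfection, accepting a possible drop in yield.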